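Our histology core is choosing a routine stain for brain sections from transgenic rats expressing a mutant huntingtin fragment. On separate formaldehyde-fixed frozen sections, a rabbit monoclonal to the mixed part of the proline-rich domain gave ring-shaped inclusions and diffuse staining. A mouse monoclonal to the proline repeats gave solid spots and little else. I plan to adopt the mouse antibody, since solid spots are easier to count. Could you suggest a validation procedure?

Put both antibodies on the same section before dropping either. Both may be working properly, since clones against different parts of this domain can outline and fill the same inclusion. Repeat antibodies also miss some inclusions and show diffuse protein poorly, so the tidier image could give an incomplete count.

Run the double stain without retrieval, using species-specific secondaries that do not react with rat IgG, and include nontransgenic littermates. List every inclusion seen in either color. Take an intensity profile through its middle and enter it in a three-by-three table of ringed, filled or unlabeled for each antibody.

Solid mouse signal inside rabbit rings would indicate that edge and center offer different epitopes, and would make a general failure of antibody entry unlikely. The unlabeled entries show what each reagent misses relative to the other. If each finds inclusions the other overlooks, keep the pair as your routine stain.

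The evidence for these patterns is largely qualitative and comes from other models. Compare additional repeat clones on your rat tissue, and recheck whenever the tissue or glutamine length changes.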